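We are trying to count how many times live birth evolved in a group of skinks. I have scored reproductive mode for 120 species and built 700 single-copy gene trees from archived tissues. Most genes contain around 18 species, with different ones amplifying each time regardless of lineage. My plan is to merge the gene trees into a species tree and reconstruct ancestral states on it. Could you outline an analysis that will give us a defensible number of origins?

Your count depends on the species tree, since misplacing one live-bearing lineage can add or erase an origin. With 18 of 120 species per gene, you have 85% scattered missing data. Hybrid weighted ASTRAL, normally the better choice up to about 60%, can be less accurate than unweighted ASTRAL-III at this sparsity.

First, confirm that the sampled species really are dispersed. Genes limited to particular clades would point toward support-weighted ASTRID.

Next, give your original gene trees to Asteroid, unweighted ASTER and ASTRAL-III. Take Asteroid's result as the working tree, as it tends to be the best of these. If later filtering pushes absences past 90%, ASTRAL-III may deteriorate badly, so add Asteroid's splits to its search.

Then fit branch lengths and reconstruct reproductive mode on each topology. Report the range of counts, identifying any origin that depends on a disputed clade.

Evidence for the reversal is thin, and Asteroid's standing against weighted methods is untested. If the counts differ, simulate genes with your absences, re-estimate their trees, and compare each method's Robinson–Foulds error on the same replicates.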